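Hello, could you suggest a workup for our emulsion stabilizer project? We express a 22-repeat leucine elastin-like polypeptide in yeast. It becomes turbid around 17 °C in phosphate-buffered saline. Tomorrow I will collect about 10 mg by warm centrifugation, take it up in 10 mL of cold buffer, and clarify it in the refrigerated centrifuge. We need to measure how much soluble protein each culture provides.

Your yield reading will count only what stays in the cold supernatant. Short, hydrophobic chains like yours can remain aggregated well below 17 °C, so a productive culture could look poor.

Keep warming as brief as possible and ice the pellet immediately. Use over 25 mL of cold buffer to get below 0.4 mg/mL. Then bath sonicate on ice, initially for 30 minutes, before clarifying.

This behavior isn't seen consistently across labs, so first spin an aliquot and compare both fractions by gel. If product sediments, add cold buffer and repeat the sonication.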